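A detection cap can erase a vascular layer

When ultrasound localization microscopy is used to map neighboring vascular beds, a limit on detections per frame can remove a whole bed from the image. In two-dimensional imaging of the rabbit eye, the PALA reconstruction pipeline shows no retinal vessels with a cap of 200 per frame, yet reveals them in the same data without the cap. This happens even though the cap exceeds the typical count from another pipeline that resolves the retina. Trusting a cap set above the expected bubble count can lead you to blame anatomy, flow or acquisition for a processing loss.

One possible explanation is that bright clutter and noise fill the available slots and displace dim bubbles. Alternatively, the expected count may be too low, so that real bubbles in other vessels use up the allowance.

When a layer is missing, reprocess the same data with only the cap removed. Log detections per frame and compare the missing layer with an avascular region, such as the vitreous. If coherent vessels emerge above that background, the cap hid them. Treat this map as a diagnostic: in the rabbit eye, uncapped PALA produces enough false localizations to prevent reliable quantification.

For measurement in the rabbit eye, use the following pipeline, which gives low background and distinct retinal and choroidal vessels at 15.625 MHz and 1,000 frames per second. Register frames by phase correlation, apply singular value decomposition filtering with an adaptive cutoff over 800 frames, and add a 50 Hz high-pass filter. Subtract the standard deviation of vitreous intensity from the whole dataset, split the signal by flow direction, and localize with a 3 × 3 pixel Gaussian kernel. Link detections by Kuhn-Munkres assignment, keeping tracks of at least 10 consecutive frames. The improvement belongs to the whole package, which differs from PALA in its localizer and clutter cutoff as well as its added denoising, so copy it before varying its parts. The high-pass filter and vitreous subtraction are chosen for the eye, so check before adapting them elsewhere.

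Don't assume that the loss carries over to other organs, pipelines, bubble doses or higher caps. Check there first with an uncapped run.

A cap can stay if the same pipeline's uncapped count never reaches it, or if removing it leaves your measurements unchanged. Low density can also be biological, as it is in injured rabbit retina.

If uncapping restores the layer, fix the processing before measuring it. If the layer stays absent, move on to filters, imaging plane, sensitivity and true perfusion.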